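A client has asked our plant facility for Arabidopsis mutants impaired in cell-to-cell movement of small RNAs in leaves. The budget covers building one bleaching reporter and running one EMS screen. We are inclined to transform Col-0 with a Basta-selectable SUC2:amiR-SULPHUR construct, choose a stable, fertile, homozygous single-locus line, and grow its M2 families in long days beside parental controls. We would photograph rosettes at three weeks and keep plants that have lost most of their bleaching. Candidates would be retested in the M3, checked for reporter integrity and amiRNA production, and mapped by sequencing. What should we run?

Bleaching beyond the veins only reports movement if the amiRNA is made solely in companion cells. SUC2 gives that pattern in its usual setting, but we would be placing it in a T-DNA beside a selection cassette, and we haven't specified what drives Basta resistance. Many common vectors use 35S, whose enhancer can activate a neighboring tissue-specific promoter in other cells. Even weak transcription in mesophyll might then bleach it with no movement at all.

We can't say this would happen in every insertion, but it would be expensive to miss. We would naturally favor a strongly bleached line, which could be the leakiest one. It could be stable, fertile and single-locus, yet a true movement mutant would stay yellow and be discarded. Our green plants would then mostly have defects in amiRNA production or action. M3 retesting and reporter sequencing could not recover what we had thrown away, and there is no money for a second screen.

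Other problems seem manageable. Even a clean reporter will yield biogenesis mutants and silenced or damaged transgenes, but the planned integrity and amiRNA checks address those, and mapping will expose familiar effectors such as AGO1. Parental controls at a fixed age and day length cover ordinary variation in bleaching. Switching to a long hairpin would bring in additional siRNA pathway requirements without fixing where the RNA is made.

Leakiness may not be the only shortcut, so we should trace every route from a correctly expressing cell to a bleached one. Companion cells feed sieve elements, which could carry the amiRNA from older leaves and unload it in young ones. Anatomy alone cannot tell us how much that matters. It has been observed experimentally that SUC2 halos can stay clear in mutants with substantially impaired movement between leaf cell layers. The evidence rests on few mutants, but we have only one screen.

We'll drive amiR-SULPHUR from the epidermal ATML1 promoter, using nos-driven bar to avoid the 35S enhancer. The epidermis has little chlorophyll, so visible bleaching requires the RNA to cross secondary plasmodesmata into the mesophyll. We'll mutagenize a fertile, single-locus line with pale blades and green veins, and keep M2 plants showing even partial regreening. Alongside the planned checks, we'll compare each finalist's mesophyll-to-epidermis amiRNA ratio with the parent's to see whether less RNA is crossing.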